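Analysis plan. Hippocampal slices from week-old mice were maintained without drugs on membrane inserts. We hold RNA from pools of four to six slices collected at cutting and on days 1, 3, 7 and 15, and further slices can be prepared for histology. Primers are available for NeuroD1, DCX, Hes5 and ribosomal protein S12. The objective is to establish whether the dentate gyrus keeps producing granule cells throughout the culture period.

The primary outcome will be DCX mRNA relative to freshly cut slices, with Hes5 as the secondary outcome. NeuroD1 will not serve as an endpoint. Although it marks differentiating progenitors in vivo, its bulk level can hold for two weeks in culture while granule cell production falls by about 90%.

For each pool, ΔCt will be target Ct minus S12 Ct, and percentage of baseline will be 100 × 2^−(ΔCt − mean day 0 ΔCt). We anticipate that both outcomes will roughly halve by day 3 and later reach 20–30%. They understate the loss of new neurons and will not be reported as production rates.

Because these expectations rest on limited evidence, we will validate them in sister slices. Separate groups will receive BrdU for 48 hours from day 0 or day 7, followed by 14 more days of culture. We will count BrdU/Prox1 double-positive cells per dentate area and reject any transcript that stays level while counts fall. Any later drug experiment will require fresh validation.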